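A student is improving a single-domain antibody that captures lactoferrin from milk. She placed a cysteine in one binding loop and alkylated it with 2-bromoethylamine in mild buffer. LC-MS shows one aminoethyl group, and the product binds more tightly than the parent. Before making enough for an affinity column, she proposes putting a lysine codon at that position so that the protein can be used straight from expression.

**Question 1. When is the nearest natural residue a poor bet for replacing a chemically installed one?**

It is a poor bet when the side chain came from adding a thiol to dehydroalanine. That intermediate has lost its alpha-carbon stereocenter, so the product is a D/L mixture. A gain might depend on the D form, or on a loop rearrangement during those reactions, and a ribosome making the L form may deliver neither.

**Question 2. Does that concern apply to her antibody?**

It does not. Bromoethylamine alkylates the cysteine sulfur and leaves the alpha carbon alone. No dehydroalanine is involved, so the tighter binder already has an L residue with about the length and charge of lysine.

**Question 3. What should she do next?**

She should make the lysine mutant as proposed. Sulfur and a methylene group differ slightly, so she should measure its affinity beside the parent and the alkylated protein, as she would for any substitution. If binding holds, she can express the column batch. She has no epimers to investigate.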